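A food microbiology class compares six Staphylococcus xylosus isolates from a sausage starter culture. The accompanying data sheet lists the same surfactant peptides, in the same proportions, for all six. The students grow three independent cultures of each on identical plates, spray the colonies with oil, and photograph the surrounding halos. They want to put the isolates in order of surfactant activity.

1. When can halos give the wrong order?

They can do so when isolates make different surfactants, because molecules that stay near the colony are underrated. Drop spreading by colony extracts is then needed as well.

2. Does that concern apply to these six?

It does not. They share the same peptide mixture, so differences in molecular mobility cannot favor any isolate.

3. How should the class proceed?

They should measure from colony edge to halo edge, rank the mean widths as usual, and count differences within replicate error as ties.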